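An electrophysiologist would naturally assume that a channel mutated to hold its slow gate open shows only fast gating. In the chloride channel mutant CLC-0 Y512A, slow closures persist, and the short ones get counted as fast events, biasing the rates.

Mouse geneticists similarly trust a drug-dependent cell label to stay off between doses. During pregnancy, mammary cells can acquire it unprompted, probably from a leaky promoter, and be assigned the wrong ancestry. Both tools still do what they were built to stop doing.

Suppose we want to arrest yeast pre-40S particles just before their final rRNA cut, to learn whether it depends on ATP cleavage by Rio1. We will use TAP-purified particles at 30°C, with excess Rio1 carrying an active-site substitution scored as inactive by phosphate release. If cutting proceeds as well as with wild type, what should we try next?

The arrest depends on a point mutation being a complete block, but such changes often spare some function. Rio1 could resemble the gate that still closes, and the cut, like the label, needs triggering only once. We might abandon a real requirement.

Human RIOK1 D324A appears to split ATP and retain ADP and a phospho-aspartate, so its rescue doesn't establish that catalysis is unnecessary. For our yeast variant this is only a suspicion, which phosphate release cannot settle.

1. Incubate mutant complexes with alpha-labelled ATP, alongside wild-type and no-Rio1 controls.
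2. Denature them and count total ADP, looking for up to one per bound enzyme.
3. Compare rRNA cutting in buffer, ATP and non-hydrolysable AMP-PNP, starting at 1 mM for an hour.
4. Read stimulation by AMP-PNP as favouring binding alone, and failure as inconclusive.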